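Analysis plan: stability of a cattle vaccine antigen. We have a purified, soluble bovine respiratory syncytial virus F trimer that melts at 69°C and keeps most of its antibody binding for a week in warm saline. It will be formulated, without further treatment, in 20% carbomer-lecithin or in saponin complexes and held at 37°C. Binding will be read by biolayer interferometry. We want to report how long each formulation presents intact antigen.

Sampling will allow for complete loss within three days. Carbomer-lecithin can erase detectable binding to thermostable, unfixed HIV Env that quickly, whereas saponin leaves about half after a week. Apex and receptor-site epitopes go together, so discounting the saline result modestly could be badly wrong. This evidence is limited to a few Env trimers, and F needs its own test.

1. Sample both formulations and a saline control at 0, 2, 6, 12, 24, 48 and 72 hours and day seven. Read late samples at the lowest practical dilution beside adjuvant blanks.
2. For a trimer-specific antibody and one that also binds monomer, calculate retention as 100 × response at time t / untreated starting response, within the linear range. We will not divide one by the other, because that hides shared loss.
3. Report open-form antibody responses directly and run native gels, since trimer can vanish without open forms appearing.
4. Report background-level readings as undetectable.

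If decay is rapid, we will change adjuvant or retest cross-linked and unfixed protein together. These data alone will not predict protection.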